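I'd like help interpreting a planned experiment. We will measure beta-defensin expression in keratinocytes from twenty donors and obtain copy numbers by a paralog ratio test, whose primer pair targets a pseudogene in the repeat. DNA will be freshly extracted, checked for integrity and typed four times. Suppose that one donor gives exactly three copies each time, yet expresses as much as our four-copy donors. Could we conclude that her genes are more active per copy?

Degraded DNA is the usual worry with ratios, but your fresh, checked extracts make it unlikely.

I am more concerned that the denominator comes from a single way of recognising a sequence. Whatever such a method fails to recognise goes uncounted, however often you measure. An early microRNA counting panel, for example, can miss miR-124 in induced neurons where it is the dominant microRNA. Nobody knows why, and it takes another method, quantitative PCR, to expose the gap.

Your blind spot would be a variant under a primer. Pseudogenes accumulate these, and one can abolish amplification of a whole copy while leaving the neighbouring defensin genes intact. If she has four copies, dividing by three inflates expression per copy by a third, and you could go hunting for a regulatory difference that doesn't exist.

So you couldn't conclude that yet. Your test counts amplifiable copies, and four identical answers establish only its precision. Write "3 detected, 4 not excluded", without raising the call just because expression is high. Then type all twenty donors by multiplex ligation-dependent probe amplification, with probes at several sites in the functional genes. Calculate expression per copy once the counts are confirmed.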